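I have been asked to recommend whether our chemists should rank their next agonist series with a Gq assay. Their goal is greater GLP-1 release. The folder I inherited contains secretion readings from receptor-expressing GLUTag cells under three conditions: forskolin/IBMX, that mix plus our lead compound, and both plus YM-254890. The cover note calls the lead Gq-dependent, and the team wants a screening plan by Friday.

I can't choose the screen until that label holds up. YM depresses forskolin/IBMX-driven secretion by itself, even at 100 nM, so lower release needn't mean our compound was blocked. I'll request a repeat using 300 nM of the phorbol ester PMA, whose response YM spares, including stimulus-only wells with and without inhibitor. Once those match and the lead's boost is detectable, I'll compute 100 × (PMA plus lead / PMA alone − 1) within each pretreatment. I'll back a Gq screen if YM reproducibly shrinks that boost.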